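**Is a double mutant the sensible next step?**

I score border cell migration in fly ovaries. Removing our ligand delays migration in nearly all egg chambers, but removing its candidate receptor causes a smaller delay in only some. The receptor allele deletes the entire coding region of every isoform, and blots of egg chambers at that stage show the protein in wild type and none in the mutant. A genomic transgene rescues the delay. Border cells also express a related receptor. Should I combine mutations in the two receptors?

**Best answer**

Yes, build the double mutant.

A mild receptor phenotype can mislead when the allele still makes protein, as can happen with a promoter deletion or a frameshift that spares an isoform. In those cases you would need a true null first. Your allele has no coding sequence left, and you have confirmed protein loss in the tissue and stage you score. There is no reason to make another. The rescue also ties the delay to this gene, so a second receptor is a reasonable explanation for the remaining gap.

1. Obtain a verified null for the related receptor, so that a negative result will be meaningful.

2. Combine the alleles, recombining them if they lie on the same chromosome, and confirm both by PCR. Keep the backgrounds as similar as possible. If the double mutant dies before adulthood, use marked border cell clones and compare them with equivalent clones of each single mutant.

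3. Raise wild type, both singles, the double and the ligand null together. Use females of the same age, fed in the same way.

4. Score stage-matched egg chambers blind to genotype, sampling several females from independent crosses. Record the fraction with delayed clusters and the distance each cluster has traveled.

5. Confirm the result with an independent border cell marker. If the double is worse, check that restoring the related receptor returns it to the level of your original single mutant.

If the double matches the ligand null, that supports the two receptors sharing the signal, although binding would need its own test. If it is worse than either single but still milder than the ligand null, something else may contribute. If it is no worse than your present mutant, move on to other candidates. If it exceeds the ligand null, at least one receptor probably has a role beyond this ligand.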